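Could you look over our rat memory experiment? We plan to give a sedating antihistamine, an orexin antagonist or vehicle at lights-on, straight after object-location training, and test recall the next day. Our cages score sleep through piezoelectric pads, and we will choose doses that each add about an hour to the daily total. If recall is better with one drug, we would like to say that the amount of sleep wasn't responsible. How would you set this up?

Confirm with EEG/EMG that both doses add the same amount of sleep before you train any rats. Pads infer sleep from movement and breathing, and their error can depend on the drug. In amyloid-model mice, they overstate sleep more under high-dose doxepin than under lemborexant. For your rats and compounds, that is a risk to check.

1. Implant a subset and allow at least 5 days of recovery.
2. Give vehicle and each drug at lights-on for 3 days apiece, in balanced order, recording pads and EEG/EMG together. Start with 3-day washouts, and lengthen them if clearance requires it.
3. Score wake, NREM and REM in 10-second epochs, and summarize by hour and by light and dark phase.
4. Subtract EEG sleep from pad sleep for every rat, treatment and phase to expose uneven errors.
5. Accept the doses only if the confidence interval for their difference in EEG sleep excludes a substantial fraction of the gain.

If they differ substantially, try retuning the doses by EEG and record again. If the interval is wide, add rats. Until the match holds, keep sleep amount as a possible reason for any difference in recall.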